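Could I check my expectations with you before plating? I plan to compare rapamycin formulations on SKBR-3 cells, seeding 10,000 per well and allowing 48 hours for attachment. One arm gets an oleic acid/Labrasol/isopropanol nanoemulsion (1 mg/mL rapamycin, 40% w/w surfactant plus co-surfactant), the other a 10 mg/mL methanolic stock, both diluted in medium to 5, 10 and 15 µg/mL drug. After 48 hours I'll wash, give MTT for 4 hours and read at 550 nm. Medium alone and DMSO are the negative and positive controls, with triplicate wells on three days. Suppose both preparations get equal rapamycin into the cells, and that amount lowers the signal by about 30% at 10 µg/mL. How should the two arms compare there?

I'll first work out what accompanies the drug. Reaching 10 µg/mL means diluting the methanolic stock 1,000-fold, leaving 0.1% methanol, which these cells should tolerate. The nanoemulsion is diluted only 100-fold, leaving about 0.4% surfactant plus co-surfactant, or roughly 4 mg/mL, along with the oil.

Is that enough to matter? The isopropanol share is probably a minor stress. But if Labrasol makes up half to three quarters of the mixture, I get roughly 2 to 3 mg/mL of a membrane-permeabilising surfactant, around or above where I'd expect toxicity in cultured cells, and the exposure lasts 48 hours. Oleic acid isn't inert either. Even 5% in the formulation would give roughly 1.8 mM in the well, far beyond what the albumin in 10% serum can bind. Partitioning into droplets will soften both effects, but I doubt it will abolish them. An extra loss of just 20 to 30% of the cells would clearly separate the arms, and I'd expect more.

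Then I think about the wash, which removes damaged, loosely attached cells and lowers the MTT signal further. Neither medium nor DMSO controls would identify the carrier as the cause. The carrier also rises with drug dose, so its toxicity would resemble a convincing rapamycin dose response.

I'd therefore expect the methanolic arm at about 70% of control and the nanoemulsion arm substantially lower, possibly near background, despite equal drug delivery. That gap would not show improved rapamycin activity. Before the comparison, I'd test drug-free nanoemulsion at 0.5, 1 and 1.5%, alongside matched methanol, and inspect the cells before washing. If the blank reduces viability appreciably, I'd increase drug loading or lower the dose range until the carrier is tolerated, since normalising to mostly dead wells won't rescue the comparison.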